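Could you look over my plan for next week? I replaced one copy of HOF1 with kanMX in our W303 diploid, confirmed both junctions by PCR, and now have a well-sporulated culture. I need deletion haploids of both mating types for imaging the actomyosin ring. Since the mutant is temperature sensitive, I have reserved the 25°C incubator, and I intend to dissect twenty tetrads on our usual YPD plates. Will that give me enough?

Change the plates before you start. In W303, hof1Δ spores die on YPD even at 25°C, so twenty tetrads could give you no mutants. Most will grow at that temperature on synthetic glucose medium.

Dissect directly onto nonselective synthetic complete plates, including adenine, tryptophan, leucine, histidine and uracil. Allow roughly four to seven days at 25°C, and expect small mutant colonies in numbers approaching those of their wild-type sisters. Use synthetic medium at 25°C for patching, scoring and growing your freezer and imaging cultures too, because rich medium also harms established mutants.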